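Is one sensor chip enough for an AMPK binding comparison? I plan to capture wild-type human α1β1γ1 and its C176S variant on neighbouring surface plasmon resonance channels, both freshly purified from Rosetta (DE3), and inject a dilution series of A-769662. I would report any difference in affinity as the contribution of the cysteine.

Sharing a chip leaves the proteins unequally phosphorylated. Bacterial C176S lacks detectable β1-pSer108, which stabilises the drug pocket, whereas separately prepared and measured wild-type carries roughly 60%. The mutant is functional but responds poorly to A-769662 alone in activity assays, so your binding curves could reflect phosphate too.

Confirm its activity in solution with A-769662 plus AMP. Then try treating both proteins with CaMKK2 and MgATP until pThr172 and pSer108 plateau, checking occupancy by mass spectrometry if possible. Immobilise the matched proteins, and report affinities from those.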